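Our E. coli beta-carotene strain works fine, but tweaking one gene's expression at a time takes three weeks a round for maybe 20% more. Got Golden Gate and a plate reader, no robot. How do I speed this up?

Vary all the genes at once in a pooled Golden Gate library, and let colony colour do the first screen. Give each of crtE, crtB, crtI and crtY three ribosome binding sites spanning roughly 10- to 50-fold in strength, mixed equally in the assembly. That makes 81 combinations, or 729 if you include dxs and idi, which I would, since precursor supply is often limiting. Use a low or medium copy backbone and keep the weak options, because maximum expression often makes cells sick.

Alternatively, randomise each start codon with an NNN primer. Let the screen choose the codons, since their strengths on a reporter can change rank on your genes. Limit this to two or three genes, as each adds 64 options and many may be inactive, and screen a few thousand colonies for improvement without trying to cover them all.

For the ribosome binding site library, aim for at least three times as many colonies as combinations, at a few hundred per plate. Sequence ten random clones to check assembly and diversity. After about two days at 30 °C in your production host, pick 90 to 180 by hand, favouring deep orange colonies of normal size. Tiny, intense ones often give poor titres or prove unstable, and red ones suggest lycopene is building up because CrtY is limiting.

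Grow them in 0.5 mL in deep-well plates with breathable seals and fast shaking for 24 to 48 hours, with several parent wells on each. Read OD600 on a dilution, pellet, and extract with acetone in dim light until the pellets are pale. Read near 450 nm in a solvent-resistant plate, since acetone attacks polystyrene. Rank by both titre and pigment per OD. A multichannel pipette is all the automation you need.

Retest the best five to ten in triplicate flasks, because aeration changes the rankings, and retransform their plasmids to confirm that the gain travels with them. Sequence the winners and a few poor clones, then fix the positions where the winners agree and vary the rest. A round still takes two to three weeks, but covers hundreds of designs.

If six-gene assembly is inefficient, optimise the crt genes and precursor genes as two successive modules. If gains plateau, add a heterologous mevalonate pathway or compare media with glycerol as the carbon source.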